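Clean mass spectra might persuade a hasty reader that iron-sulfur cluster assembly is running normally. Yet the ammonium acetate used to spray the proteins slows the reaction, possibly by competing for iron or for an enzyme's substrate site.

A flat blank can be equally deceptive. Saline alone leaves lipid vesicles intact, and citrate-coated gold nanoparticles in low salt barely disturb them, but together they cause leakage, perhaps because salt stiffens the membrane. In both cases, the medium helps produce the result.

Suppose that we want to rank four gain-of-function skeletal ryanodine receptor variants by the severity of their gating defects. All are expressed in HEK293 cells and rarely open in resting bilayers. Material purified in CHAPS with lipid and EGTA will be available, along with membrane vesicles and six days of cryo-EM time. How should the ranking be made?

Any ranking from images would rest on one unvaried medium, and an ingredient in great excess can shift a delicate balance. Like the spray buffer, the detergent mixture may yield excellent data on altered behaviour. Like the saline blank, wild type may reveal nothing, because the effect needs a second contributor, here the mutation. Counting open particles could therefore exaggerate resting leak.

CHAPS with lipid can leave a sensitized receptor predominantly open without agonists while wild type remains closed. Detergent is the probable activator, although the evidence covers few variants. Base the ranking on bilayer activity under mild stimulation, using 2 mM ATP at 40 nM free calcium. Then image the variants and wild type with the same detergent, buffer, support and processing. Check that open fractions follow the same order, without expecting equal values or reporting them as physiological open probabilities.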